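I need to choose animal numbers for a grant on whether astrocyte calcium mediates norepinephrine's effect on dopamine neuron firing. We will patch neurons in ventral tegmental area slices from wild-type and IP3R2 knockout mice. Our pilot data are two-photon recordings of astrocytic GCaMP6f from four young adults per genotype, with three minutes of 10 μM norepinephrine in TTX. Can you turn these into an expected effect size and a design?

Your design depends on how much calcium signal the deletion removes. Assuming complete loss could leave it badly underpowered.

1. Establish that your wild-type pilots responded. Almost all somata can respond at 10 μM, yet some preparations show nothing obvious at four times that dose, and nobody knows why labs differ. If yours are flat, run hippocampal astrocytes as a positive control before interpreting knockouts.
2. Convert fluorescence to ΔF/F0 = (F − F0)/F0, using the pre-drug mean as F0. A moving baseline can subtract away sustained signals.
3. Find when the whole field exceeds baseline by two standard deviations. Measure each soma's maximum and area over the next minute, and inspect its shape.
4. Summarize by mouse and calculate knockout-to-wild-type ratios. Responder percentages may barely differ.

Provisionally, allow for most knockout somata retaining a steady rise about a third the height of wild-type oscillations. Support for that figure is limited, so substitute your pilot ratio. Calcium need not translate proportionally into firing, so base animal numbers on firing variability and a range of partial effects.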